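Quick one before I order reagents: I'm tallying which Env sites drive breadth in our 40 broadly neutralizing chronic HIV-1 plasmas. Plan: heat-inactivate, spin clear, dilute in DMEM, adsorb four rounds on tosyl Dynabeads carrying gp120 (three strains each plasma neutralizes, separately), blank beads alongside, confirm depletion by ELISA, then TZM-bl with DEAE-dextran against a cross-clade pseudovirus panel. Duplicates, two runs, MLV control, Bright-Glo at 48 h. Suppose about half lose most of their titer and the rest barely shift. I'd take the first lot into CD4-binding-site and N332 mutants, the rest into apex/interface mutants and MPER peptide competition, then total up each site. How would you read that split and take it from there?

Plasma can clot when diluted into calcium-containing DMEM, so I first wonder about nonspecific antibody loss. Heating and spinning should remove much of the fibrinogen, though, and blank beads would reveal handling losses. Antiretrovirals could mimic neutralization that resists depletion, but the MLV control should flag most such activity.

The harder question is what the beads can capture. Adsorption works for antibodies whose epitopes survive on isolated, immobilized gp120, whereas neutralization happens on the native trimer. Some CD4-binding-site antibodies depend on trimer conformation or contacts with the neighboring protomer. Some N332 antibodies need glycan processing that recombinant monomer reproduces poorly, and tosyl coupling through lysines may further obscure epitopes. Either class could therefore remain in your undepleted group, though results differ between labs on how often N332 activity resists depletion. Conversely, some apex antibodies bind certain gp120 monomers and could be removed.

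Using three neutralized strains reduces sequence mismatch, but only establishes that the epitopes exist on their trimers. Four rounds and a clean gp120 ELISA show that monomer binders are gone, while saying nothing about antibodies that never bound monomer.

That matters because the split decides which sites each plasma is tested for. A trimer-dependent CD4-binding-site response would never meet the relevant mutants, and might be left unassigned or miscalled through an apex mutation that alters trimer shape. A depleted plasma could also contain a second specificity that goes uncounted. The totals would partly reflect your routing.

I would read the split as mostly gp120-adsorbable versus poorly adsorbable neutralization, and I am fairly confident that treating it as a site assignment risks biasing the tally, though I cannot say by how much. My one change is to run all 40 plasmas through the same mutant set and MPER competition, using depletion as supporting evidence and allowing mixed or unassigned calls.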